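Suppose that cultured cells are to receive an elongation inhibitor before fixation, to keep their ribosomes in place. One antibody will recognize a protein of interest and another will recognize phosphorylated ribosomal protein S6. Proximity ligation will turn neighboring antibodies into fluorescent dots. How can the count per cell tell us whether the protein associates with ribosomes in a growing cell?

A dot requires two targets that are present, accessible and close together. Counts therefore reflect all three conditions after treatment, and only drug-free cells reveal what treatment changed. For one RNA-binding protein in HeLa cells, emetine or cycloheximide at 200 µg/ml for an hour lowers the signal, for reasons unknown, while 100 µg/ml cycloheximide for 15 minutes preserves it. Inferring release from fewer dots thus requires measuring both targets and checking a sucrose gradient. If stabilization is needed, choose the mild regimen, and keep it only if your counts match drug-free counts.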